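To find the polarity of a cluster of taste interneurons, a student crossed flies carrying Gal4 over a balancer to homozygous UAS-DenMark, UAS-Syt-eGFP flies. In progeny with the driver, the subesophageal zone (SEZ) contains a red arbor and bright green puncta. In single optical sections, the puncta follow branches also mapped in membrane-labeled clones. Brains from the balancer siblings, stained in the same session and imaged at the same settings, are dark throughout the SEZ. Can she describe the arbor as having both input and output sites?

Green puncta can come from Syt-eGFP made under the driver's control, or from expression that needs no driver. The observed signal is the sum of the two, plus ordinary staining background. Trouble arises when a stock of this reporter labels the SEZ on its own, because a purely dendritic arbor then looks mixed, however clean the driver and consistent the brains. Evidence for that behavior is limited, and it need not hold for every stock.

Here the balancer siblings settle the matter. Their reporter parent was homozygous, so they carry the same single copy as the experimental flies, but they have no Gal4. They were processed identically, and their SEZ is blank. The driver-independent contribution is thus negligible, and the observed puncta can be attributed to Gal4.

The remaining question is whether the puncta belong to this arbor. They follow its branches in single sections, so they are not distant fibers superimposed by a projection.

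She can read the markers as usual, with DenMark indicating dendrites and Syt-eGFP indicating presynaptic sites. She should report that the labeling supports both input and local output in the SEZ.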